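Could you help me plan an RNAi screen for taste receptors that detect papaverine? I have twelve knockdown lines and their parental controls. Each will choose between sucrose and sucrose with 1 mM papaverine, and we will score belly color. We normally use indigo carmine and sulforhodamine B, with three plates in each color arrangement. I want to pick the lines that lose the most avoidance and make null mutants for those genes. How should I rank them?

Change the plates before ranking anything. On all six, put sulforhodamine B with papaverine and indigo carmine with plain sucrose, for every genotype. Indigo carmine becomes less visible over time in papaverine food. A knockdown that readily eats blue papaverine could therefore appear to keep avoiding it, or to feed poorly, and you could miss the very line you want. Averaging both arrangements retains part of that bias.

Then rank lines by how far (red − blue)/(red + blue + purple) rises above their parental controls, checking each genotype's dye preference on separate sucrose-only plates.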